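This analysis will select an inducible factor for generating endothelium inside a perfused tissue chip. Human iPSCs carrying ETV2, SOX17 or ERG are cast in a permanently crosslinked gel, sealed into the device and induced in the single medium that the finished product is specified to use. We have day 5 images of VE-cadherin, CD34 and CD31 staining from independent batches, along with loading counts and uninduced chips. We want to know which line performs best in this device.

**Scope.** A single culture condition can underrate a factor when the aim is to find its general converting ability, since a day 2 passage or another base medium may raise its score severalfold. Here the cells are permanently embedded and the medium is fixed by the product. The test conditions are the conditions of use, so we will rank the lines directly.

**Outcomes.** We will set staining thresholds from uninduced chips and score each marker separately. The primary outcome will be VE-cadherin-positive cells per cell loaded. Positive fractions will be reported alongside it.

**Comparison.** Fields will be averaged within chips, and chips within batches. We will compare lines within each batch and report mean differences with confidence intervals, treating the batch as the replicate.

**Decision.** The line with the highest reproducible yield will advance to confirmation in a second genetic background and to functional tests, including acetylated LDL uptake and ICAM1 induction by TNF-α. We will report the ranking as applying to this chip and medium.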